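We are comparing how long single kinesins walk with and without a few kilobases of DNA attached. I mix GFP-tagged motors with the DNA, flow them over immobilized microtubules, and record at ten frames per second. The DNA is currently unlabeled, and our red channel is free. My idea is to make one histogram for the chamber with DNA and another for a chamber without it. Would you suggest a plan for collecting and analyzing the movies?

Each track in such a movie lasts until the motor escapes the microtubule, and it may contain detachments too brief to see. Kilobase DNA exerts almost no drag, but it diffuses slowly and probably holds a released motor nearby long enough to rebind. For kinesin-1 with about 3 kb, anticipate tracks a third to a half longer, although that figure is not firmly established.

Your most important change is to put a red dye on the DNA. Most motors in the mixture may carry nothing, and a whole-chamber histogram would bury the effect.

Sort tracks by whether red moves with green, and use the green-only tracks as your internal control. Record long enough to accommodate a doubled mean. Fit both groups with an identical duration cutoff, then resample the tracks to get a confidence interval for the ratio of means.

Confirm that speeds match and that DNA alone does not bind microtubules. Shorter DNA should reduce the ratio if rebinding is responsible. Your result will apply only to loose DNA, since a stretched tether yanks a detached motor backward and reveals the break.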